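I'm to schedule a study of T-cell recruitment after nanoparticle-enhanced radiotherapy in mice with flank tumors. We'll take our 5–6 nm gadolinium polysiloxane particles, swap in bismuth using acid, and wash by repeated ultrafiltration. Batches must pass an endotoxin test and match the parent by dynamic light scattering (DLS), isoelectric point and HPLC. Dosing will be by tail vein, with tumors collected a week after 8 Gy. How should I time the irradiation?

Endotoxin is the usual fear with an immune readout, but every batch will be screened for it.

What holds my attention is that we're reworking something whose size lies close to the cutoff of the filter that removes it. Near a cutoff, a change too small for routine measurements can make a large difference to how much gets through.

My filter is the kidney, with a threshold around 6–8 nm. Acid and washing probably deplete the smallest particles, and DLS, which weights by the sixth power of diameter, can miss the resulting 1–2 nm shift. The bismuth version could still be circulating hours after the parent would have gone. If I borrowed the parent's timing, I'd risk amplifying the dose in healthy tissue, then reading the response to that injury as a response to tumor sensitization.

So matching DLS, isoelectric point and HPLC won't establish matching pharmacokinetics, and I'll leave the interval blank for now. I'll size parent and derivative side by side by Taylor dispersion analysis with ICP-MS detection. Whatever that shows, both go into our tumor model at the treatment dose, with at least three mice each at the parent's interval, 1, 4 and 24 hours, and 7 days. I'll quantify both metals in blood, tumor, kidney, liver, spleen, and the skin and muscle in the beam. We'll irradiate when blood and neighboring tissue levels have fallen while the tumor remains well loaded.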